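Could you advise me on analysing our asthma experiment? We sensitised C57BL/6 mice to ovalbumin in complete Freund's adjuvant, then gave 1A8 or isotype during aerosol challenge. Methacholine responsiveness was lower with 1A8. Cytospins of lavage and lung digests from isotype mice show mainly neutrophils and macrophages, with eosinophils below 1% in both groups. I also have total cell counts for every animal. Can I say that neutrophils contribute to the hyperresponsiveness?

Eosinophils are below 1% even in your isotype mice, in tissue as well as lavage, and that makes this straightforward. The trouble with 1A8 arises in eosinophil-rich, type 2 inflammation, as often follows alum priming, where eosinophils can express Ly6G and be lost together with neutrophils. Your adjuvant favours Th1 and Th17 responses, and your slides show no sizeable eosinophil population to lose. You have no need for an eosinophil depletion arm.

Go ahead with the standard analysis. Multiply each animal's total cell count by its neutrophil fraction on the cytospin. Morphology suits this job because injected 1A8 blocks Ly6G staining, which can make surviving cells seem absent by flow cytometry. Express depletion as 100 × (1 − mean treated count / mean isotype count). Then compare the methacholine curves, treating the doses as repeated measurements within each mouse.

Provided that neutrophils fell substantially and the curves differ, you can write that neutrophils contribute to hyperresponsiveness in this model. State the depletion you achieved alongside that claim.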